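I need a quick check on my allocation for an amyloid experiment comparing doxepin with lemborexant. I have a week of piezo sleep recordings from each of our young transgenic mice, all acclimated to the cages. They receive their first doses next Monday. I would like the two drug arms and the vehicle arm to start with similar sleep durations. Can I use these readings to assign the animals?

Your recordings all precede the first dose, so you can use them as they are. Piezo comparisons become misleading when a drug leaves mice still but awake, inflating sleep more in one arm than another. None of your mice has been sedated, so this allocation needs no EEG check.

Average each animal's daily sleep and rank the mice within each sex. Take consecutive sets of three and randomly assign one member to each arm. Then report each arm's baseline mean and spread, and begin dosing as scheduled.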